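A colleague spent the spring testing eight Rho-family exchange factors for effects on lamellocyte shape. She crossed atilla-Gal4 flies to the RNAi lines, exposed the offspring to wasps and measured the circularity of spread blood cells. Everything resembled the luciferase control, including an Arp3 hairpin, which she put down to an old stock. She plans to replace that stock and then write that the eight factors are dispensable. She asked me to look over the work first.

These crosses cannot yet support that conclusion, chiefly because the proteins may still be there. The atilla driver comes on only as lamellocytes differentiate, leaving little time for decay. I recommended repeating the work with Tep4-Gal4 and two hairpins per factor. Although usually filed under progenitors, this driver also runs in lamellocytes and gives a brighter reporter signal there. Better knockdown is likely, but has not been directly established.

A fresh Arp3 stock will not help. Lamellocytes keep their shape after Arp2/3 or WAVE knockdown, even though plasmatocytes do not. She should substitute Cdc42, Rac2 or frl RNAi and see stellate cells before scoring any candidate. She can then compare 4π × area / perimeter² in Atilla-positive cells against luciferase RNAi.

Wherever she has an antibody, a believable negative requires faint lamellocytes beside normally stained plasmatocytes, which Tep4-Gal4 spares. I suggested keeping her original driver for any gene whose early knockdown reduces lamellocyte numbers, since progenitors may need that gene.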